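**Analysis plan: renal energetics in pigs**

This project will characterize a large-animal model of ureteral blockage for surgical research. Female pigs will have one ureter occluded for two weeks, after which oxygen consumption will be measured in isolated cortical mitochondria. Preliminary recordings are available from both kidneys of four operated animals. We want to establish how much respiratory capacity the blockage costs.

The reference will be time-matched, sham-operated pigs. Limited mouse evidence indicates that the unblocked kidney can also lose considerable capacity. If pigs behave likewise, comparing sides would understate or erase the loss.

We will assay all groups together at equal protein concentration, using both pyruvate plus malate and succinate plus rotenone. Blocked minus sham is the primary estimate. Unblocked minus sham will test for bilateral involvement, and the paired difference will describe asymmetry, each with a confidence interval. The preliminary recordings lack shams and will inform asymmetry only.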